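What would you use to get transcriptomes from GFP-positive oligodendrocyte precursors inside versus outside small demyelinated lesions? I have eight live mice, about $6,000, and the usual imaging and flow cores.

I would use laser capture on unfixed, sucrose-preserved sections, followed by low-input bulk RNA-seq. Small lesions are hard to dissect cleanly for sorting, and capture tells you where every cell came from.

1. Pilot the whole workflow on one mouse, or ideally a spare reporter animal. Dim reporters may not stay visible, so check GFP after complete drying, and measure RNA integrity in the leftover tissue.
2. Perfuse with 20 ml each of cold PBS and 20% sucrose, cryoprotect overnight in RNase-free 30% sucrose at 4°C, and freeze in −40°C isopentane. Sucrose keeps bright eGFP cells identifiable without the RNA losses of fixation.
3. Cut 8 µm sections onto glass slides for infrared capture, or membrane slides for UV cutting. Move them from the freezer straight into 70% ethanol, dehydrate through to xylene and vacuum dry for an hour. Map lesions with a myelin stain on adjacent sections.
4. Aim for 200 to 300 cells inside lesions and the same number from matching normal white matter per mouse, leaving out a border of about 100 µm.
5. Extract with a micro column kit and DNase. Make picogram-input poly(A) libraries and sequence about 20 million reads each.
6. Analyse the samples as pairs, with mouse in the model.

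If GFP is too faint, perfuse with 2% PFA and postfix for an hour before the sucrose, then use an FFPE kit with proteinase K and heat reversal, and random-primed libraries.

For sixteen samples, allow roughly $1,500 for scope time, $2,200 for extraction and libraries, and $1,200 for sequencing, leaving $1,100 for the pilot and repeats. Confirm prices and that your imaging core has a fluorescence microdissector.

The main trap is that lesions are packed with microglia and macrophages, whose RNA can look like a precursor response. Collect a few neighbouring GFP-negative samples to identify those transcripts. If your reporter is a lineage label, also check PDGFRα and CC1 on adjacent sections, since some green cells will have differentiated.

If there is no microdissector, or the lesions approach a millimetre across, punch them from fresh slices, dissociate with papain and sort live GFP-positive cells straight into lysis buffer. You get purer cells and good RNA, but a less exact boundary. Droplet single-cell sequencing is better for resolving cell states, although low cell numbers and your budget would limit replication.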